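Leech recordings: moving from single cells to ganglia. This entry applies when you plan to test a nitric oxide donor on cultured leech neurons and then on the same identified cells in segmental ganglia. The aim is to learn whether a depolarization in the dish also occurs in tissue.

If the response vanishes in tissue, inhibit NO synthase before blaming synapses. In Helisoma ganglia, that enzyme masks B19's depolarization to 100 µM NOC7. In leech, inhibition is the first thing to try.

1. Incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole to curb their own production.
2. Hold others equally long in vehicle, because time or solvent could mimic recovery.
3. Reapply the original dose, since donors bypass the enzyme.
4. If only inhibited ganglia depolarize, adopt the pretreatment for this assay.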